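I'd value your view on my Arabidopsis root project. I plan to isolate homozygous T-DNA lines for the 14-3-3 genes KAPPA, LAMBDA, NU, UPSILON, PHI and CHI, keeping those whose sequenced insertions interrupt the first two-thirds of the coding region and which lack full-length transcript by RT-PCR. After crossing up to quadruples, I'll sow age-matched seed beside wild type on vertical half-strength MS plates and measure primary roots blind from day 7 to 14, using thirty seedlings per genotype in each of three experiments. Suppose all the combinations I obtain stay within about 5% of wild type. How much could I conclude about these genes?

Let's follow a 14-3-3 molecule made from one of these interrupted genes. Transcription upstream of the insertion may continue, and our full-length RT-PCR wouldn't exclude that. If the message survives and is translated, we get at most roughly 170 native residues of a protein about 250 long. Could that fragment still do the job? It has the N-terminal helices used for dimerisation, but when it meets a phosphorylated client it needs a groove built from helices three, five, seven and nine. The last two are missing, so one wall of the groove is gone, and the fragment is likely to fold poorly and be cleared. To hide a phenotype it would need to retain substantial activity, which is unlikely with the insertions we have selected.

Now let's be the client, perhaps a proton pump in an elongating root cell. Once phosphorylated, we can be bound by several different 14-3-3 isoforms. Arabidopsis has about thirteen expressed ones, so even a quadruple mutant leaves about nine. KAPPA and LAMBDA form a pair that we can remove entirely, but NU and UPSILON leave their close relative PSI, while PHI and CHI leave OMEGA. Cover from intact relatives is therefore quite plausible. That limits how widely we interpret the result without making the measurement misleading. Meanwhile, the root is growing steadily on moist nutrient agar, and a week of measurements should expose any sizeable sustained defect under those conditions.

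We could conclude that these genes, singly and in the combinations actually obtained, are dispensable for primary root elongation from day 7 to 14 on this medium, with any effect no larger than about 5% if the confidence intervals are that tight. That is a sound negative result from probable null alleles. It would neither prove redundancy nor exclude roles under stress, in other root traits or in combinations we haven't made.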